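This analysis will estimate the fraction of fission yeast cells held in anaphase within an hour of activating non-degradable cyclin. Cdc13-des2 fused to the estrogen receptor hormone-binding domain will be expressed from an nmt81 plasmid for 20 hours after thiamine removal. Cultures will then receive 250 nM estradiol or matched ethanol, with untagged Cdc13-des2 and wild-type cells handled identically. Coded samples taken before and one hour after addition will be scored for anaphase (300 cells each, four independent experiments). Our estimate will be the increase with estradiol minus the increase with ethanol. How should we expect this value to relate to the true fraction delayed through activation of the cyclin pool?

Let's start with what we physically count: cells that look anaphase at one instant. That fraction depends on how quickly cells enter anaphase and how long they stay. If estradiol activated nothing, both cultures would drift together and our difference would be about zero. Leaky fusion activity, continuing nmt81 induction and ethanol effects are shared, so they largely subtract out. Any direct hormone effect should appear in the wild-type and untagged controls.

Could estradiol give us the same signal by making more cyclin? Fission yeast has no estrogen receptor to drive nmt81, and the hormone-binding domain lacks the receptor's DNA-binding domain. Both arms come from the same plasmid population, and an hour is too short for copy numbers to diverge appreciably. Any constant effect of the tag on abundance is also shared. Ligand could alter the fusion's stability, but it would have to raise a pool induced over 20 hours substantially and fast enough to hold cells within the hour. Release of existing protein from Hsp90 is much more likely.

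What could hide the signal? We miss cells that pause and escape before sampling, and we subtract any held cells that would have been in normal anaphase at that moment anyway. The latter should cost only a few percentage points, and escape should be limited over one hour while non-degradable cyclin persists. Cells that have not reached mitosis are not a counting error, because they have not yet been delayed. With a cycle of roughly three hours, only about a third can arrive in time, and variable plasmid expression will reduce the responding share.

So we should expect the value to approximate the true fraction held through cyclin activation, perhaps slightly conservatively, provided the controls show no estradiol-specific rise. It describes the additional cells held at one hour, rather than all those that could eventually respond.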